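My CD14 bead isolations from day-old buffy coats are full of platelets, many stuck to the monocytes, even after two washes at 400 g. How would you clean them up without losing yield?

Slow the washes down and remove the platelets before adding beads, because 400 g pellets many of them with your cells. Keep the first wash after Ficoll at 300 to 400 g, since residual Ficoll hinders pelleting, then do the following:

- Wash two or three times in 50 ml at 200 g for 10 to 15 minutes, at room temperature with the brake low or off. Aspirate rather than pour, as the pellet is loose.
- Use calcium- and magnesium-free PBS with 2 mM EDTA and 0.5% BSA from the first dilution onwards. Platelets attach through P-selectin, which needs calcium.
- Stay at room temperature until bead labelling, since chilling activates platelets.

Save the supernatants the first time, and recover any lost cells at 300 g. Check the result with CD14 and CD41 by flow, where double-positive events indicate attached platelets.

Some complexes will have formed overnight and won't wash apart. Avoid CD61 depletion or kits with platelet removal antibodies, which would take those monocytes too. If you're making macrophages, the remainder usually clears with medium changes and phagocytosis. For immediate RNA or cytokine work, ask for same-day buffy coats, or use fresh blood and add 1 µM prostaglandin E1 during washing, bearing in mind that it can dampen monocyte responses.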